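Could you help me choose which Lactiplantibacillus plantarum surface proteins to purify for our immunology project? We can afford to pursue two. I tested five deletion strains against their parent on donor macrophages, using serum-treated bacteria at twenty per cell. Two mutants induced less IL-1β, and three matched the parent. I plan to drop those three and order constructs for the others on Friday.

Hold the order, because unequal ingestion could scramble your ranking. Extra uptake can conceal a real contributor, while poor uptake can flatter an irrelevant one.

Measure every strain's IL-1β and internal load with and without serum opsonization. Allow 30 minutes of uptake, kill external bacteria with antibiotics for an hour, then wash, lyse, and plate. Adjust the inocula and rank the deficits at matched intracellular loads, checking uptake dependence with a verified cytochalasin D block in parent and mutants. Avoid ranking by cytokine per colony, since external bacteria may drive release and opsonization can itself dampen it.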